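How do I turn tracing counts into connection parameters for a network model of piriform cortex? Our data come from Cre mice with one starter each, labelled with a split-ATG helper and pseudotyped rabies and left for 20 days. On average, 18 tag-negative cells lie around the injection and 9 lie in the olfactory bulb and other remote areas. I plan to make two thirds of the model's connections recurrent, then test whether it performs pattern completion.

Your recurrent share rests on just 18 cells beside the injection, where Cre-independent TVA leak can label similar numbers of untagged non-inputs, even with those reagents. Before simulating, count local cells (B) in several matched no-Cre mice at 20 days, checking that remote areas stay empty. Leave the 9 untouched and set the share to (18 − mean B)/(27 − mean B). Rerun with the highest B, using zero recurrence if it reaches 18. Trust pattern completion only if it persists, and remember that labelled cells are a possibly biased sample of inputs.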